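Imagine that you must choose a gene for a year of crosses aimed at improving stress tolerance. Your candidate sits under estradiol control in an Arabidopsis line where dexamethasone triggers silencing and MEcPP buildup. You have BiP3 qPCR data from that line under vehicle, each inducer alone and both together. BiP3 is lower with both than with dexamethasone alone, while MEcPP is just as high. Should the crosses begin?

Hold off, because estradiol can lower MEcPP-driven BiP3 without any estradiol-inducible gene, leaving silencing and MEcPP intact. Your first experiment needed the parent given both inducers more than it needed unstressed plants. Grow parent and candidate together, all on dexamethasone, each with and without estradiol. Score Ct(reference) − Ct(BiP3), subtract the parent's estradiol response from the candidate's, and test that genotype × estradiol interaction. Evidence for this suppression is limited, so let your own parent show its size. If both lines fall alike, you have no grounds for those crosses.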